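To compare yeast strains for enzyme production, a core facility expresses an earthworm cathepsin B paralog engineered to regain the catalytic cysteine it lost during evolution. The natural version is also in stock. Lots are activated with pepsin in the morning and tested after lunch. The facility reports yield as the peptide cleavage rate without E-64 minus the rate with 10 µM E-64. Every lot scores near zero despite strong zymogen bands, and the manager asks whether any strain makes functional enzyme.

The telling detail is that this protein lost its activity during evolution, so it probably carries other changes that the engineering left untouched.

**1. Why might functional lots score zero?**

The subtraction counts only activity that E-64 blocks. A revived paralog may cleave substrate while resisting the inhibitor, making the two rates similar. It may also digest itself before lunch, making both rates small. Probe labeling can fail too, so it is no safe substitute.

**2. How should the lots be measured?**

Locate the activity peak by sampling closely during the first minutes on pepsin beads at pH 4 and room temperature. At that time, add 10 µM pepstatin A, remove the beads, and read initial rates immediately. Compare blank-subtracted rates with those of the identically prepared natural version and a pepsin-only mock.

**3. What would establish function?**

Cleavage should be reproducible and increase with processing and concentration, while both controls stay at baseline and the processed natural protein survives on a gel. E-64 sensitivity is optional. Little is known about how often resistance occurs, so titrate the inhibitor separately.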